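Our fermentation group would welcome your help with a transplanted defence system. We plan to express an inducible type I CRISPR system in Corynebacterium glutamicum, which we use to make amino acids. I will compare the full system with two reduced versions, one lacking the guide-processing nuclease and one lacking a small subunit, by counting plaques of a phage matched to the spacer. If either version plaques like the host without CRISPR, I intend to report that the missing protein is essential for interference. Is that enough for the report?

No, add a plasmid transformation test before making that claim. In the E. coli type I-E system, a variant lacking its processing nuclease can give no plaque protection and still reduce target-plasmid transformation about tenfold. Whether this carries over to your host or the small subunit is unsettled, so regard an unprotected lawn as unresolved.

1. Build three plasmids on a backbone that replicates in your host and is compatible with any guide plasmid. Leave one empty, give one the protospacer with a functional PAM, and give the third the same insert with a single protospacer mutation that abolishes targeting.
2. Supply the nuclease deletion with guides that need no processing. A transcript ended by a terminator works in E. coli and is the first thing to try. Otherwise, a shortage of guides could look like an inability to interfere.
3. Induce the cas genes in both reduced versions and the full system before making the cells competent.
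4. Electroporate each plasmid separately into each strain, starting with 10 ng, and select for the incoming plasmid. Divide colonies by micrograms of DNA, correcting for dilution and the fraction plated.
5. Repeat at least three times. Compare target with escape and empty plasmids within each strain, because competence differs between preparations.
6. Check that the full system restricts the target and that the escape plasmid transforms like empty vector. If either control fails, examine induction and the DNA preparations, then repeat.

The comparison with the escape plasmid matters most. It enters the same cells with almost the same insert, so poor competence and nonspecific insert effects cannot explain a drop confined to the target.

With both controls working, report a version with no drop as having no detectable interference under these conditions. For a version with a target-only drop, report that the missing protein is not essential for interference, even though the cells are unprotected against your phage.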